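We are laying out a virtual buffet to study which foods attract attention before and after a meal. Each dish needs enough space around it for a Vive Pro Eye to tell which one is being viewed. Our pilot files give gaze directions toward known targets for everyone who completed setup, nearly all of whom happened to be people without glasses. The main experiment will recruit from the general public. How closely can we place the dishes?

Spacing must exceed roughly twice the error radius containing most gaze samples, so it depends on who gets measured.

Measurement requires calibration, which requires infrared light reaching the eyes. Glasses can bend the headset's rubber flaps over its illuminators while sparing the view, and fog blurs the cameras' images. Folding the flaps down during fitting and prewarming the headset should therefore restore most wearers, though this is only informally established.

Those wearers still have greater error and scatter, so your pilot probably understates the radius. Repeat it with them properly fitted, and calculate spacing from their errors.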